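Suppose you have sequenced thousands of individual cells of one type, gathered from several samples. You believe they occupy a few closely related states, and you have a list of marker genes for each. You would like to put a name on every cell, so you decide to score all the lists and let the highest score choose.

The most abundant genes differ enormously in expression, yet standard scoring puts them in one control bin. Markers there get mismatched controls, so even non-overlapping lists start from different baselines, and one state can win everywhere. Make Adjusted Neighborhood Scoring your default. Pool your samples, order genes by mean, and drop markers in the top 50. Setting aside the signature's own genes, find for each marker the run of 100 genes averaging closest to it. In each cell, subtract that run's mean from the marker, then average over markers. Now you can compare scores.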